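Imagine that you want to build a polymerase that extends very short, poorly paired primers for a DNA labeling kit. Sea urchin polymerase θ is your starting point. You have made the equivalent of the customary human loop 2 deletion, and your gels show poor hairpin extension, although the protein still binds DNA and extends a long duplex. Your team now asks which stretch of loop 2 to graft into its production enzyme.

Look at where that deletion ends. The customary boundary can take with it an arginine that contacts the primer. You may therefore be about to transplant dozens of residues to capture an effect that belongs to one at the hinge.

Doesn't the long duplex reassure us? It cannot, because a lost primer contact might matter mainly on difficult substrates. And an enzyme can bind DNA perfectly well while positioning it badly.

So map both endpoints onto a DNA-bound structure, find your arginine, and make three proteins. In the first, remove just the disordered interior. In the second, keep your original deletion but give back the arginine. In the third, leave the loop whole and turn the arginine into alanine. Run them with wild type and the original deletion across a thousandfold dilution series, asking how much enzyme extends the same fraction of hairpin.

If the first two work and the third falters, your reason for grafting the loop has gone. If the first two fold but stay weak, the body remains a candidate. Evidence for such rescue is narrow, so test your own enzyme on the kit's primers too.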